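Separating splicing from initiation with intron tiling

In the long first intron of Arabidopsis FLC after weeks of cold, the cold/warm ratio rises toward the 3' end in total RNA. Faster splicing could explain this, but predicts a falling ratio in purely nascent RNA, and urea-washed chromatin shows no such fall. Read alone, chromatin can therefore suggest that only initiation changed.

Excised introns (lariats) may stay on chromatin and mask the slope, but this has not been shown. Cold might instead slow lariat degradation, in which case assuming constant degradation overestimates the splicing increase and can falsely suggest retention.

Tile the intron in both total and chromatin RNA from one harvest. Model the signal at position x in an intron of length L as:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

Here F is productive initiation rate, v elongation speed, ks the overall intron processing (splicing) rate and kd the speed of 5'-to-3' lariat degradation. The lariat fraction f is 1 for total RNA and fitted for chromatin. The gradients cancel when f/kd equals 1/v, which requires degradation no faster than elongation.

Before interpreting ratios, check the control's total RNA profile, calibrated against genomic DNA. A 5'-to-3' decline implies kd exceeds v: cancellation is unlikely and, with both speeds unchanged, a 3'-rising treated/control total RNA ratio means slower splicing. If the profile is flat or rising, allow for cancellation. Without this check, leave the direction of any splicing change open.

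Constrain elongation independently. One workable way uses polymerase profiling: divide counts from −150 to +400 bp around the first major polyadenylation site by the remaining gene-body counts. This index's fold change estimates the speed change, provided termination dwell time is constant.

Fit both ratio profiles jointly for changes in F and ks, sharing f across conditions. Compare fits with chromatin f = 0, f free, and kd allowed to change. Expect the fitted ks change to be uncertain by a third to a half. The spliced/unspliced ratio gives a separate estimate: it equals splice-site cleavage rate divided by mRNA decay rate, so measure half-life in both conditions. Because ks includes further steps, the estimates may differ in size. Both calculations require steady state, which excludes the first hours of cold.

In typical long human and mouse introns, total RNA declines 5' to 3', so cancellation is unlikely and the usual nascent reading of the slope is reasonable. Whether masking occurs in other plant introns, under other treatments or in mammalian introns with slowly degraded lariats is not established.

Report an initiation-only change when both fractions' ratios are flat and the separate splicing estimate is unchanged. Report altered splicing when the alternative fits and that estimate agree on its direction.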